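Dear student,

A floppy protein with oppositely charged ends curls up because those ends attract. Add salt before spraying it into a mass spectrometer, and the ions screen the attraction, so the chain spreads out. A folded protein gives no warning of this, and may even look more compact.

Something similar troubles bacterial growth tests. In mildly acidic broth, strong phosphate buffer can leave cells unharmed until an organic acid is also present, when it deepens the inhibition, possibly through ionic strength. Both times, a plentiful background ingredient acts on the vulnerable sample and spares the obvious control.

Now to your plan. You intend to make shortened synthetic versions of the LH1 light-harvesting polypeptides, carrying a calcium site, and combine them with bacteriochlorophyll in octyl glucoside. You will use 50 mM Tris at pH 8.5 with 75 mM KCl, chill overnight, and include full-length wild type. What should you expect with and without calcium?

Your KCl is the background ingredient, your trimmed peptides are the vulnerable sample, and wild type corresponds to the folded protein or the acid-free culture. I suspect that wild type will assemble nicely while your peptides assemble only with calcium, if at all. You might then claim a requirement that exists only in that buffer.

Don't assume that charge screening is responsible, because the mechanism in LH1 is unknown. Limited evidence shows that a marginal chimera can lose calcium-free assembly at an ionic strength of about 0.06 M. Yours is 0.09 M, although your peptides may behave differently.

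To find out, begin near 0.02 M or below. Use 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, with no KCl and no back-titration. Prepare one portion with no addition, one with 5 mM CaCl₂, and one with 15 mM NaCl to match the calcium salt's ionic strength. Then work upwards in salt. If calcium-free assembly appears, report how much calcium improves it, and at what ionic strength.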